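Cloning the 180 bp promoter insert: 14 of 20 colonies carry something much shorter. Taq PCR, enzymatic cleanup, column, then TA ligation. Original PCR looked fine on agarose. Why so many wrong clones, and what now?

Most likely you cloned primer dimers. They are double stranded, so they survive enzymatic cleanup, and some get through columns. Even a barely visible amount supplies many molecules, which Taq A-tails and which ligate efficiently.

1. Sequence two or three of the other six clones, since you probably already have your construct.
2. Include one short clone. Joined primers confirm dimers, a promoter fragment suggests mispriming or deletion, and no insert means vector background.
3. If you need to repeat, use hot-start Taq and about 200 nM primers, then cut the 180 bp band from a well-run 2% gel under blue light. Ligate that day at 3:1 insert to vector.

If you find deletions, the promoter may be toxic, so try a low-copy vector at 30 °C.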